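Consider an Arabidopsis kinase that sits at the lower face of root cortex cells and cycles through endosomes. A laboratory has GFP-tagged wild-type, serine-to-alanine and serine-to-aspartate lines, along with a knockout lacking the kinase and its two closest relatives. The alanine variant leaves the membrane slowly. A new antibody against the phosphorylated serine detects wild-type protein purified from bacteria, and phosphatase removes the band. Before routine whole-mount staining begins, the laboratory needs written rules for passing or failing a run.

It is tempting to require staining of untreated wild type and none in either mutant, but this rule can discard good runs. GFP reports all the protein, while the antibody reports the phosphorylated fraction. If phosphorylation accompanies departure from the membrane, that fraction may be a brief internal pool, leaving the brightest membrane unstained. The recombinant band offers no guarantee, because kinases can emerge from bacteria already phosphorylated. Moreover, some antibodies bind aspartate well. Phosphatases cannot erase that epitope, so the mimic may stain where wild type does not.

Build the rules from controls.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If aspartate is recognized while the dephosphorylated and alanine forms are weak or blank, try it as a positive control for detection. Many antibodies ignore mimics.
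2. Predict the location from the mutants. Slow departure of the alanine variant points to the interior.
3. Stain wild type with and without a trap, starting with 10 µM brefeldin A for 30 minutes. Confirm that GFP collects internally. Measure antibody intensity and colocalization with GFP separately for membrane and interior.
4. Treat the triple knockout and alanine line identically. Verify that the alanine line lacks GFP-associated staining, since endogenous relatives may contribute signal.
5. Compare mimic and wild-type membranes. Staining of the mimic argues against poor antibody penetration.
6. Set thresholds from these controls across independent runs.

Once the antibody is validated, pass a run when mimic staining follows GFP, treated wild type gains GFP-associated internal signal, and treated negatives show no comparable gain. Fail it when established positives fail or negatives reproduce their pattern. Blank membranes in untreated wild type are acceptable.

This scheme rests on one antibody and overexpressed protein, so confirm it in your own lines. Treatment may induce phosphorylation and epitopes can be masked, so internal staining does not prove that phosphorylation causes release.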